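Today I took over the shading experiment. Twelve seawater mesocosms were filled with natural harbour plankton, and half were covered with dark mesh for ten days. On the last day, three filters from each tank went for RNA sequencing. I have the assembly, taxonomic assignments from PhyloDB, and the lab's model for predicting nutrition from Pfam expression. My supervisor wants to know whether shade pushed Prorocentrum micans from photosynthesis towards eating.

A quick answer could credit the mesh with a switch that depends on PhyloDB, or miss one that PhyloDB hides. These tanks hold mixed communities, so my Prorocentrum is whatever matches the reference. If shade induces genes the reference lacks, they will look unexpressed. Replicate tanks, bootstrapped reads and stricter cutoffs all share that blind spot.

So the main job is to bin everything twice. I'll take EukProt as the second database, check both for this species, and add transcriptomes for missing harbour taxa. I must note any shared source transcriptomes, because those make agreement cheap. I'll run the two protein searches separately with the same settings, starting from best hits above 90% identity, a cutoff that has not been validated.

Next comes one Pfam profile per filter and database. I'll keep the model's selected features, set absent ones to zero, and use the scaler from training. Anything failing the completeness rule, for example more than 800 expressed Pfams, gets no call. Each tank takes the majority of its filters, separately for each database.

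I'll draw the two sets of calls in adjacent panels, keeping "too little data" distinct from "disagree". If only one panel shows a shade effect, it is unresolved, and I'll look at which contigs and model features differ between the bins.

Then I'll total each bin's transcripts per million by KEGG pathway. Do photosynthesis and carbon fixation fall under the mesh while digestion, fatty acid degradation and autophagy rise? Even that only hints at eating, since shaded algae also burn reserves. Matching calls need this check too, along with a look at known biology, and a lack of mixotrophic labels won't exclude mixotrophy.

Little is known about how often databases disagree, so I have to find out here. I'll report a predicted shift if both support it and the pathways fit, then propose prey uptake assays to confirm it.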